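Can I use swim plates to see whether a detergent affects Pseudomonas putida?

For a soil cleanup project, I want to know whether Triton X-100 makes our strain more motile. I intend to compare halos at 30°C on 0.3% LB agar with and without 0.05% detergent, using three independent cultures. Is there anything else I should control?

Most people hold the agar percentage constant and compare diameters, but that assumes the additive leaves the gel unchanged. Bile salts, which are detergents too, can make 0.3% agar less firm and halos broader at just 0.1%. Treat that as something to look for with Triton, even at your dose.

A broader halo could come from reduced resistance in the gel, from a wetted surface, or from cells swimming differently in the detergent. A ruler gives you no reason to prefer any of the three.

Put identical small beads on sterile plates of both types at 30°C and record their depth after the same wait. If there is no difference, keep your recipe. If they go deeper with Triton, try raising its agar content until the depths agree, and assay all three formulations together. Losing the extra spread on the firmed plates would make softening the leading explanation. Never tune the agar by halo width, since that cancels whatever you were testing.

Call any gain increased spreading, and reserve "more motile" until growth curves and broth videos of speed and motile fraction, with and without Triton, back it up.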